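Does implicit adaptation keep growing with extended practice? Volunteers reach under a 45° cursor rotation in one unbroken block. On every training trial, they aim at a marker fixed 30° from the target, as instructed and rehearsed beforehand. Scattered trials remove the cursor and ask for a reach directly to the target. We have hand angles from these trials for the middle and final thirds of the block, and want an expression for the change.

A probe records implicit adaptation plus any fraction λ of aiming that the person fails to drop: P ≈ I + λA. Subtracting periods gives ΔP ≈ ΔI + λΔA.

The last term can create false savings during relearning, when a remembered strategy makes early aiming much larger. Here the marker holds aim at 30° in both periods, so ΔA = 0. With the same rehearsed switch throughout, leakage cancels and ΔP ≈ ΔI.

Therefore, subtract each volunteer's middle probe mean from their final probe mean, and run the ordinary paired test.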